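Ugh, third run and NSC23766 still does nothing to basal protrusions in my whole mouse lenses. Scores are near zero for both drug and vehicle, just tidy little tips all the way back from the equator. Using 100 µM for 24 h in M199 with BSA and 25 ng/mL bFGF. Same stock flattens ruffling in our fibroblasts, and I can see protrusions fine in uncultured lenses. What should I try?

Your bFGF is probably removing the protrusions. FGF suppresses these Rac-dependent structures, and 25 ng/mL can leave tips tidy and tightly packed. With vehicle already near zero, NSC23766 has nothing left to inhibit, so hold off on changing its dose.

Drop bFGF to about 1 ng/mL. Don't omit it, because without FGF the packing deforms and abnormal protrusions and stress fibers appear. The next suspect is simply spending 24 h outside the eye, without its usual growth factors and zonular tension. Less likely, the protrusions retract during washes before fixation, or the vehicle affects them if you use DMSO.

Even 1 ng/mL may reduce normal protrusions, so check your batch in one experiment without drug. Fix some littermate lenses immediately, and culture the rest for 24 h with 0, 0.5, 1 or 25 ng/mL, pairing eyes across media. Three or four lenses per condition should reveal a loss this large. Fix straight from warm medium, stain everything together, and score blind at matched distances from the equator.

Choose the dose that best matches fresh lenses, with smooth hexagonal tips at the equator and lamellipodia further back. If protrusions fade at every dose, check 2 and 6 h, and treat freshly dissected lenses for the longest period that controls retain them. If they're gone by 2 h, check dissection, temperature, pH and osmolality, and dissolve the drug in water.

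Once controls have protrusions, retry 50 and 100 µM. If that's negative, try EHT 1864, because NSC23766 blocks only some routes to Rac activation.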